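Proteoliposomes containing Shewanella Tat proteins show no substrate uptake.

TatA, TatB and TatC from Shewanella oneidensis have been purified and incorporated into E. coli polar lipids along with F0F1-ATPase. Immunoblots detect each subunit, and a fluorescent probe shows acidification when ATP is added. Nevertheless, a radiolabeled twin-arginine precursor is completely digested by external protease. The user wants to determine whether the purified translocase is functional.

A missing glycolipid is worth testing before the proteins are blamed. E. coli TatABC is essentially inactive in energized phospholipid vesicles until MPIase is restored, apparently because MPIase recruits the precursor. Switching to crude extract does not reliably provide it. This finding comes from one group and is untested in other species, so treat the following as a diagnostic and run E. coli TatABC alongside.

1. Secure purified E. coli MPIase. Make donor phospholipid liposomes with 25% each of MPIase and dioleoylglycerol, and control donors with only the dioleoylglycerol. That lipid steadies the proton motive force and prevents spontaneous insertion.
2. Disperse 13 mg of polar lipids by sonication at 20 mg/mL in 50 mM HEPES-KOH, pH 7.5, containing 1 mM dithiothreitol. Hold on ice for 15 minutes in 5% octyl glucoside.
3. Add 200 mg of Bio-Beads SM-2 and stir at 4°C for 30 minutes. Introduce TatB and TatC (100 µg each), TatA (100–1,000 µg) and F0F1 (1 µM).
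4. Keep mixing at 4°C for three hours or longer. Take off the beads and spin for one hour at 170,000 × g.
5. Split the vesicles and give each half one donor type, at four parts vesicle phospholipid to one part donor. Each additive ends up near 5%, a working dose that may not be optimal. Repeat freezing, thawing and sonication three times, and extrude at 0.4 µm.
6. Supply precursor, 1 mM ATP, 1 mM MgSO4 and an ATP-regenerating system at 37°C for 45 minutes.
7. Apply proteinase K at 0.5 mg/mL and 25°C for 20 minutes, followed by trichloroacetic acid.
8. Express protected protein as a fraction of input after loading correction. Include the uncleaved band, since purified systems may not remove the signal.

Even weak MPIase-dependent protection indicates function, provided it requires Tat, F0F1 and the twin arginines and is abolished by protonophore or detergent. If only the E. coli control responds, the Shewanella proteins may be inactive or may have other requirements.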